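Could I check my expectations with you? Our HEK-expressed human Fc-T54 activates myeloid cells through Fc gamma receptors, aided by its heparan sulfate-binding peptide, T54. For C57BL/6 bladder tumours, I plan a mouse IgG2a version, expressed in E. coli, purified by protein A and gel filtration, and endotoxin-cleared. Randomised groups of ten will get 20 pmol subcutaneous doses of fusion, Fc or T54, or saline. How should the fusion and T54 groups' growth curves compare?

The expectation that the fusion will outperform T54 rests on the mouse protein retaining the human protein's activity. Two things change between them: the species of the Fc and the expression host.

The species change could matter if mouse Fc engaged myeloid receptors poorly. However, IgG2a binds mouse activating Fc gamma receptors well, and T54's binding to heparan sulfate should carry over. It is a sensible surrogate isotype.

The host matters much more. HEK cells attach the N-linked glycan at Asn297, whereas standard E. coli does not. Without it, binding to Fc gamma receptors is largely lost, with at most some residual high-affinity receptor binding. Protein A recognises a different site, so the protein can purify normally and run as a clean dimer while lacking effector function. The Fc control shares this defect, but the error does not cancel, because the benefit being tested requires a working Fc. Heparan sulfate tethering might strengthen residual binding, and FcRn recycling should prolong exposure, but neither is likely to restore activation at 20 pmol, roughly a microgram per dose.

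The fusion and T54 growth curves will therefore probably be similar, and both close to saline unless T54 has activity of its own. That result would say little about the HEK-made protein. The mouse fusion and its Fc control should be expressed in HEK or CHO cells, with mouse Fc gamma receptor binding and myeloid activation confirmed before dosing. Only then is slower growth with the fusion a reasonable expectation.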